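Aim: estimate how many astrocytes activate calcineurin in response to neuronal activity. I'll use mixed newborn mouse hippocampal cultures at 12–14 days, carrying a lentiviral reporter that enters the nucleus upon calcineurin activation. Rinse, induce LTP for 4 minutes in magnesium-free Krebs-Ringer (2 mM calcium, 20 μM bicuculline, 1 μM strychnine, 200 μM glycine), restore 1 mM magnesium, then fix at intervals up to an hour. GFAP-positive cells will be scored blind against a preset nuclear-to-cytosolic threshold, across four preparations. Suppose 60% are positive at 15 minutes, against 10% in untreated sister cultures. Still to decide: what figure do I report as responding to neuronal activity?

We have 60% positive after induction and 10% at rest, so the treatment adds 50 percentage points. The question is whether that increase comes through neurons, since the astrocytes sit in the same solution.

Let's try the direct route. Removing magnesium and adding glycine favours NMDA receptor opening, but those receptors still need glutamate, and cultured hippocampal astrocytes show little functional NMDA response compared with neurons. Bicuculline and strychnine block inhibitory receptors and are not expected to mobilise much astrocytic calcium at these doses. Glycine uptake brings in some sodium, but that is a weak route to sustained calcium elevation. Low-divalent solutions can open hemichannels and release ATP, but we keep 2 mM calcium, which largely prevents that. To change our interpretation, these effects would have to drive nuclear translocation in a sizeable share of astrocytes after just four minutes. That seems unlikely, whereas a disinhibited network at 12–14 days should burst strongly and release plenty of glutamate and ATP.

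We also rinse the treated cultures, and fluid shear can trigger astrocytic calcium transients that untreated sisters never experience. With gentle exchanges these should be brief, while nuclear accumulation of a calcineurin reporter favours sustained or repeated signals. Handling might add a few points, but is unlikely to supply fifty. A mock rinse and an induction with neuronal activity blocked by tetrodotoxin plus an NMDA antagonist would tighten the attribution, and we would expect both near baseline.

We should report that about 50% of reporter-expressing, GFAP-positive astrocytes respond above baseline at 15 minutes to chemically induced neuronal activity, giving the raw 60% and 10% alongside and the spread across four preparations. If we want the share of initially negative cells recruited, that is 50/90, or about 56%, labelled as such. Both describe that time point, so cells responding only earlier or later are not counted.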